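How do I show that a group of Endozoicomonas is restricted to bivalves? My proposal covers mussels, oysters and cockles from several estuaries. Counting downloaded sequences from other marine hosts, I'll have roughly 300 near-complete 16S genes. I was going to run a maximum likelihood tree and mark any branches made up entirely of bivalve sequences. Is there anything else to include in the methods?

Add parsimony and Bayesian trees from the same alignment. Expect each to differ from your likelihood tree on about two-thirds of the splits, even with a single 16S copy type. Some host-specific clades do hold up across all three.

Endozoicomonas can have divergent copies within a genome, so restrict the alignment to the dominant type beforehand, as a sensible but unproven precaution. Then compute the strict consensus, which keeps only clades every tree contains. Mark those made solely of bivalve sequences from several species and estuaries as specific, and treat branches that disappear as unresolved.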